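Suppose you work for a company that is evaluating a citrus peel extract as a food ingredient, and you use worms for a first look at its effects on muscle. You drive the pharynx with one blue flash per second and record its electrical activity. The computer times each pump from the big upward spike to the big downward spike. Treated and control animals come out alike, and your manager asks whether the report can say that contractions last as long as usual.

That big downward spike, R, marks only the corpus repolarizing. The terminal bulb finishes afterward, at a little downward spike called r, so your computer stopped its clock early. Before answering, hide the treatment labels, pick r by hand wherever it is clear, and subtract the time of the upward spike, E. Timed this way, paced wild-type pumps lengthen under the L-type blocker nemadipine-A, an effect the shorter interval can miss. That evidence concerns one drug, and laboratories disagree, so test your extract against video of the grinder too.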